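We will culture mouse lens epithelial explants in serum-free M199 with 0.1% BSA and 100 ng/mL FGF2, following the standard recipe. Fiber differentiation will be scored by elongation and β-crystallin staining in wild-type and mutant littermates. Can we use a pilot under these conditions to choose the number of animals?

A large dose of a signal that shapes the readout gives me pause. It misleads when controls are supposed to remain as they were in the animal, because it changes them too. Intact mouse lenses, for instance, need only about 1 ng/mL FGF2 for a day, and even 5–25 ng/mL further suppresses protrusions and crowds fiber tips, potentially hiding a treatment's effect.

You, however, are differentiating explants. The change is the response you want to measure, so the pilot represents the intended experiment.

The low maintenance dose belongs to whole lenses, while explant differentiation still requires a high one. Keep 100 ng/mL for both genotypes. Average explants from the same mouse, estimate the variation between animals, and calculate the number needed to detect the smallest difference you care about.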